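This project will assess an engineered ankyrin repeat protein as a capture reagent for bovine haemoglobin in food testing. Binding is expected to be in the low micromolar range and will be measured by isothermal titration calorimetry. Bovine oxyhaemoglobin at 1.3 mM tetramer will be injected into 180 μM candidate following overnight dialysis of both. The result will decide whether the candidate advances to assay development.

Sample preparation. Both proteins will be dialysed at 4 °C in excess PBS supplemented with 1 mM β-mercaptoethanol. Human oxyhaemoglobin and one form of the receptor HpuA can cease to bind after a cold night of dialysis without reductant, and the component responsible has not been identified. Our pair is untested, but the same loss would make us reject a useful reagent. We therefore adopt the precaution that informal experience with the human system supports.

Measurement. Titrations will be performed at 25 °C. A matching injection series into dialysate will be subtracted to remove the heat of haemoglobin dilution and tetramer dissociation.

Decision rules. If any sample dialysed without reductant gives a flat trace, fresh stocks of both proteins will be divided, dialysed with and without reductant, and titrated identically with their own blanks. Clearly better binding with reductant will mean retaining it and rerunning unprotected negatives. Equal or better binding without it will mean adopting plain PBS. Two flat traces will be treated as inconclusive, and the candidate will proceed to a pull-down with undialysed proteins.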